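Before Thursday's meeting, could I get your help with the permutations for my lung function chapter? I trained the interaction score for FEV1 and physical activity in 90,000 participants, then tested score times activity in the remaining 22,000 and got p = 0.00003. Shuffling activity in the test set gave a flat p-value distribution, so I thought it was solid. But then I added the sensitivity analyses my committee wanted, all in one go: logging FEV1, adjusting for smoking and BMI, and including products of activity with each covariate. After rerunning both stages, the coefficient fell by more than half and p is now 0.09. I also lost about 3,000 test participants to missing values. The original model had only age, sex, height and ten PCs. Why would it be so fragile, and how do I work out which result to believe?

For Thursday, call it suggestive and favour the adjusted result. Shuffling activity also destroys its main effect and covariate links, so flat p-values can't exclude artefacts.

My first suspect is scale, since multiplicative effects look like interactions in litres. Next comes confounding by smoking, BMI or covariate interactions. Losing 3,000 people only widens errors about 8%, though selective loss could shift the estimate.

1. Freeze the original score and refit on complete cases. If the coefficient drops, use multiple imputation.
2. Add each change separately with HC3 errors, comparing standardised coefficients. A drop with logging means scale dependence, while a drop with adjustment suggests confounding.
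3. If nothing moves, retrain under each change.
4. Replace shuffling with a wild bootstrap from the adjusted model without score × activity.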